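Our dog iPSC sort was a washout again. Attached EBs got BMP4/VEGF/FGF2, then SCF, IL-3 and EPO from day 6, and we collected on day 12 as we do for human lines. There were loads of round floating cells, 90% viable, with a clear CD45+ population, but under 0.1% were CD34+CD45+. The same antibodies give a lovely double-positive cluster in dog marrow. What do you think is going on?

My best bet is that day 12 is about five days too late, and your progenitors have already matured and lost CD34. With this protocol, dog CD34+CD45+ cells emerge around days 6 to 7, just as the cytokines go in, and can be gone by day 9. Round cells keep accumulating afterwards, mostly erythroid, so abundant floaters are a misleading harvest cue. Plenty of healthy CD45+ cells means the cultures made blood, and the marrow shows that the antibodies work.

The next possibility is that the progenitors are still in the attached layer, if you only collected floaters. If you did dissociate it, check that the enzyme spares CD34 by treating marrow the same way. Less likely, your line's progenitors carry little CD34.

I'd skip the next sort and run a time course, since the window may shift between lines. Sample daily on days 5 to 9, counting EB plating as day 0, and keep the floaters at the day 6 medium change. Stain floating and attached fractions separately, with a viability dye and a CD34 fluorescence-minus-one control. Look at all CD34+ cells, because the earliest progenitors may not have CD45 yet, though that gate will also include endothelium. Plate about 20,000 unsorted cells from each fraction in methylcellulose, and cytospin some day 12 floaters. In parallel wells, leave out EPO, keep SCF at 50 to 100 ng/mL, and add TPO and FLT3L at about 50 ng/mL each, which may slow maturation. Use canine SCF and IL-3 if you can, since IL-3 in particular crosses species poorly.

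An early peak in double-positive cells and colonies, followed by maturing myeloid or erythroid cells on the cytospin, confirms timing, and you can book the sorter for that day, probably day 7. Expect mainly small erythroid colonies, as this appears to be a primitive, yolk sac-like wave. If the colonies come from the attached layer, harvest it with Accutase and pool it with the floaters. Good colonies without CD34 would mean sorting on CD45 and relying on the functional assay. If colonies are scarce throughout, or you need definitive progenitors, revisit patterning by trying about 3 µM CHIR99021 with 6 µM SB431542 over days 2 to 4, which favours definitive blood in human lines. Repeat the time course if you do.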